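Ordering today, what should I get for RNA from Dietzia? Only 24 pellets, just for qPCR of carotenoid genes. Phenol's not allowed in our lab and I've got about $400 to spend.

I'd order the Zymo Quick-RNA Fungal/Bacterial Miniprep kit (50 preps) and their DNase I set. It's phenol-free and includes bead tubes, which matter because Dietzia's mycolic acid wall resists ordinary lysozyme doses and lysis buffer alone. Together they should come in near or under $400, but check the total with shipping. I'm assuming you already have reverse transcription and qPCR reagents.

Try this on a spare pellet before committing the 24:

- Use about 20 to 50 mg of wet cells, and add lysis buffer while they're still frozen so the RNA is protected as they thaw.
- Bead beat for three rounds of 45 seconds at about 6 m/s, with a minute or two on ice between rounds. Without a beater, tape the tubes flat to a vortexer and run it at full speed for 10 to 15 minutes.
- Treat with DNase on the column for 15 minutes, then elute in 30 to 50 µL.
- Look for two sharp ribosomal bands on a gel. Anything above about 20 ng/µL is plenty, and if the yield is poor, beat longer before adding more cells.

If beating gives smeared RNA, try 10 mg of cells in 100 µL of 40 mg/mL lysozyme for an hour at 37 °C, then lysis buffer and the column. That dose opens the related Rhodococcus and Gordonia but may not carry over to Dietzia, so check it on a spare. Transcript levels may also shift during the incubation.

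If Zymo is out of stock, get NEB's Monarch total RNA kit, which includes DNase, plus 0.1 mm zirconia beads and screw-cap tubes, though that may stretch the budget. If your lab already has RNeasy columns, the cheapest route is to buy only beads, tubes and DNase, and beat the cells in RLT with beta-mercaptoethanol. Avoid Direct-zol, since it needs a phenol reagent.

For the qPCR, reverse transcribe equal amounts of RNA, around 200 ng, with random hexamers, and normalize to two reference genes, such as gyrB and sigA, after checking that they're stable in your conditions. Run no-RT controls, because bead beating releases a lot of DNA. If they come up within five cycles of your samples, repeat the DNase treatment in solution and clean up on your spare columns.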